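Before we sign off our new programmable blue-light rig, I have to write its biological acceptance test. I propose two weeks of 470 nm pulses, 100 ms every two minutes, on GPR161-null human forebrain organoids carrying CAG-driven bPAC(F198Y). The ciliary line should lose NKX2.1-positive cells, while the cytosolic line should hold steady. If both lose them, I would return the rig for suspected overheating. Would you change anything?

Change the rejection rule, because it would fail a working rig. On that schedule, cytosolic bPAC also reduces ventral progenitors in these organoids, so it is a second dorsalising treatment. Add the parental mutant without bPAC, and keep lit and dark plates of all three lines. Compare each line's lit NKX2.1-positive fraction with its own dark value. Light alone does not shift fate, which makes the parent the right place to look for a fault such as overheating. Write the acceptance test to expect a decrease in both bPAC lines and a steady parent.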